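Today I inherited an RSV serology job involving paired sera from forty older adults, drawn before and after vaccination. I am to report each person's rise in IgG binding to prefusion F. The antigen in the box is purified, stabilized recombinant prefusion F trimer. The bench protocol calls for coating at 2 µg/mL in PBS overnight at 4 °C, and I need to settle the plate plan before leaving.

An overnight cold step in an RSV assay makes me check what is going into the wells. Unfixed virions of many clinical isolates are less stable at 4 °C than at 20 °C, and a sensitive isolate can lose much of its prefusion signal in a day without losing total F. With an untested isolate, I would coat briefly at 20 °C.

This antigen, however, is a recombinant protein stabilized in the prefusion shape. There are no virions on the plate, so that concern gives me no reason to alter the protocol. I will coat tonight as written.

1. I will dilute the trimer to 2 µg/mL in PBS, dispense it, seal the plates and leave them overnight at 4 °C.
2. Tomorrow I will wash and block them, then add serial dilutions of the sera in duplicate. Each person's two samples will share a plate so that plate differences do not distort the rise.
3. Every plate will carry blanks, a negative control and a dilution series of our reference serum.
4. After incubation and washing, I will add the anti-human IgG conjugate, incubate, wash again, develop for the specified time and read the absorbance.
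5. I will subtract the blanks, fit the reference curve and interpolate samples within its working range, correcting for dilution. Samples with discordant duplicates or no readings in range will be repeated.
6. I will divide each person's later value by the earlier one, and summarize the group as a geometric mean fold rise with a confidence interval.

The report will call this IgG binding to prefusion F, since some of those antibodies also recognize the postfusion form. The routine plate controls are sufficient, and I do not need a temperature pilot before starting.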